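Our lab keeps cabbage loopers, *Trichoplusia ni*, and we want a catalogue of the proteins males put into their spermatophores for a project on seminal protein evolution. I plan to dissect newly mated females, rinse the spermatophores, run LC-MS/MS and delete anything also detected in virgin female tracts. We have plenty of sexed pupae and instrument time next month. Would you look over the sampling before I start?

Test first whether your males will finish a spermatophore after the female is removed, and use those specimens if they do. Males of *Spodoptera exigua* complete one externally when separated five minutes into copulation. You cannot assume that loopers will, but a few pairs should tell you.

The gain is much less contact with the female. A dissected spermatophore may retain her proteins despite rinsing, inflating your catalogue by an unknown amount. Deleting everything found in virgin females then risks losing real seminal proteins that both sexes make.

1. Pair virgins during their dark period and note exactly when they couple.
2. At five minutes, ease them apart without straining the male's genitalia. Treat this timing as a starting point for your species.
3. Keep him alive in a clean container, and record whether production continues and when growth stops.
4. Compare the bulb, neck and filling with those of spermatophores dissected immediately after natural matings. Discard partial or damaged specimens.
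5. If the pilot succeeds, collect your main samples at completion with clean forceps. Snap-freeze promptly, keep the delay uniform, and extract with protease inhibitors.
6. Run natural spermatophores and virgin tracts of both sexes alongside them, including male accessory glands as the reference before transfer.
7. Allow semi-tryptic peptides in the search, since male proteases may cut proteins even with the female gone.

Purity is inferred from the way these spermatophores form, and their equivalence to natural ones across the proteome is untested. Use your reference samples to flag possible female traces and proteins missing from the external specimens.

If your males do not continue, fall back on dissection immediately after natural mating. In that case, keep proteins shared with virgin females in the table and mark their origin as uncertain.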